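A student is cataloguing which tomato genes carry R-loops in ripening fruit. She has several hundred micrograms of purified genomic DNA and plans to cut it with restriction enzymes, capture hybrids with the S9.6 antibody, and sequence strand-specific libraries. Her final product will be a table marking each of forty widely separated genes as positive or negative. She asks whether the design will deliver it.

Go ahead with the restriction digest. The antibody recovers any fragment containing a hybrid, so flanking DNA comes along. Peaks therefore widen and tend to end at restriction sites, but they still mark the correct locus. It follows that the extra width matters when you need boundaries. That job calls for mung bean nuclease, which cuts junctions and largely spares hybrids, whereas S1 can shift the edges. Here, DNA is plentiful and each gene needs only a yes or no, so edges never enter the answer. Proceed as planned, confirming that RNase H pretreatment removes the signal.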